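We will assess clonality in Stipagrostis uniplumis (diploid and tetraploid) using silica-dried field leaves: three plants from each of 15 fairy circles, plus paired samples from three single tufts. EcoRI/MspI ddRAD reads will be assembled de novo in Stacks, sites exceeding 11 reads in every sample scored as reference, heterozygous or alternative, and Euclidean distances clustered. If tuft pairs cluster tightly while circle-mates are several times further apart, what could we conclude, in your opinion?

A false verdict against clonality would require something that separates ramets of one clone around a circle while leaving samples from one tuft alike. The tuft pairs already measure extraction, library and genotyping noise, so the error would have to lie in something they share or fail to represent.

Non-plant DNA is one possibility, since leaves from one tuft may share fungi and bacteria, and de novo assembly does not distinguish these from grass. However, a site must exceed 11 reads in all 51 samples. Patchy contaminants will fail that filter, and ubiquitous ones are unlikely to supply more than a small fraction of the retained sites. To multiply the distances several times, they would have to contribute most of the variation.

Read sampling in tetraploids is another possibility, particularly if all three control tufts happen to be diploid. An allele present in one of four copies is missed entirely in about 3% of cases at 12 reads, and is seen only once in roughly another 13%, so some heterozygotes will be called homozygous. These errors fall quickly with depth, and most sites passing the filter in every sample will be well above the minimum in a typical sample. A severalfold increase in Euclidean distance also requires roughly ten times as many squared differences. That is unlikely from this source, and it can be checked by confirming the tufts' ploidy or raising the depth threshold. Collapsing tetraploid dosage into one heterozygous class mainly hides real differences.

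The supported conclusion would be that the sampled circle-mates are distinct genetic individuals, most plausibly established from separate seeds, and that these circles are not single clones expanding outwards. Three plants per circle cannot exclude some local vegetative spread, but they suffice to reject one clone per ring.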